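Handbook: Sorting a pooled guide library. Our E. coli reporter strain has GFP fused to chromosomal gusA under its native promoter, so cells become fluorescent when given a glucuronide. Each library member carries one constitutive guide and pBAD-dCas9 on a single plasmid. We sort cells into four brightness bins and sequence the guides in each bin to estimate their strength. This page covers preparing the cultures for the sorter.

1. Make selective LB without arabinose or glucose. Basal pBAD expression can supply enough dCas9 for about 100-fold repression. The customary 0.2% arabinose suppresses gusA itself, probably through catabolite repression, and would crowd good and bad guides into the dimmest bin. Setting gates on an arabinose-treated control cannot separate them again.
2. Before sorting, grow a no-guide strain and several likely strong guides individually for three hours at 37°C with 1 mM p-nitrophenyl glucuronide. Leakage varies with strain, medium and copy number, so this construct needs its own check.
3. Include a no-guide culture without glucuronide to locate the off state.
4. Subtract autofluorescence, then divide the induced control's median fluorescence by each guide's median. This gives fold knockdown.
5. If the control is bright and good guides approach the off state, grow the library identically, because the bins will then span a useful range.
6. If no guide works well, raise arabinose gradually from trace amounts. Reject any dose that dims the control, since it costs sorting resolution.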